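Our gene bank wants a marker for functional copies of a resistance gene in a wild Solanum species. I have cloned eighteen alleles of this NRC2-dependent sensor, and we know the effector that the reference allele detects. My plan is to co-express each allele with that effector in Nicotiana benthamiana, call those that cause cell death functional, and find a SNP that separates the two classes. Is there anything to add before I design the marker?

Your classes could be wrong, because a transferred allele may trigger N. benthamiana's NRC helpers without detecting anything, even at reduced expression. Test every allele without effector in wild-type and nrc2/3/4 leaves. If any kills only wild type, keep it and move the comparison into the knockout. Co-infiltrate allele, effector and an NRC from your Solanum species, trying NRC2 first. That helper must support the reference allele's response and remain quiet with each allele alone. Choose your SNP using alleles that kill only when the effector is added.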